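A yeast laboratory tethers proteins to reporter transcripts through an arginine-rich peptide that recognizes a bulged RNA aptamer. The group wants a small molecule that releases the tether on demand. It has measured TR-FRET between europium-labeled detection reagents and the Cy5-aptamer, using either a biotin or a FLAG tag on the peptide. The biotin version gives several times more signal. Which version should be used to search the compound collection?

The usual choice is the highest signal over background, but that counts light which no site-specific inhibitor can remove.

Write the 665/615 nm emission ratio as R = B + S + N. Here B is the no-peptide background, S comes from displaceable binding at the bulge, and N comes from other association. A compound blocking a fraction f of the specific complexes leaves B + (1 − f)S + N. Therefore:

Apparent inhibition = f × S/(S + N).

If N is nine times S, even perfect blockade appears as 10% inhibition.

To estimate S/(S + N), substitute bulge-deleted RNA and calculate (R wild type − R mutant)/(R wild type − B). Check that arginine-substituted peptide also loses signal, and that unlabeled wild-type partners compete while unlabeled mutants do not. Choose a format that passes these checks, then optimize its brightness. If neither passes, shorten the RNA or try another tag.

For Tat-TAR, this reasoning favors FLAG with a short hairpin. Evidence from one pair cannot settle the aptamer's case, so streptavidin remains acceptable if it passes.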